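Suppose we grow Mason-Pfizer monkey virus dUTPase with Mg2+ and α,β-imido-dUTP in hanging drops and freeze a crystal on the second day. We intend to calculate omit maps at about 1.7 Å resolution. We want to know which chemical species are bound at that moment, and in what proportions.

Diffraction averages over all the active sites in a crystal. If every site is filled, and a fraction q holds intact analogue while the rest hold dUMP, the ligand density is:

ρ = q × ρ(substrate) + (1 − q) × ρ(product).

Only substrate contributes β- and γ-phosphates to this model, so their occupancy is q. Both species contribute an α-phosphate, whose total occupancy is 1. A leaving-group occupancy of 0.6 would therefore imply 0.4 product.

The equation also requires product coordinates, and this choice governs the interpretation. Partly reacted crystals of this complex show an extra peak at bonding distance from the α-phosphorus. In fully reacted co-crystals, dUMP has an oxygen on the line of water attack, which accounts for the peak. In soaked crystals, its phosphate is rotated and displaced by roughly 1.5 Å. Using the soaked coordinates leaves the peak unexplained and makes a mixture look inadequate. The procedure follows from this.

1. Grow reference co-crystals exactly like the second-day crystal. Do not substitute enzyme premixed with natural dUTP, which yields the soaked pose.
2. Let them react to completion, allowing more than 4 days. Follow conversion in solution by a drop assay or phosphorus-31 NMR.
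3. Collect data and confirm that the β- and γ-phosphates are absent from omit maps. Crystals in excess analogue can still contain substrate after long incubation.
4. Superpose the aged structure on the second-day structure and locate the product oxygen in the extra peak.
5. Obtain q from the leaving group, then refine substrate at q and aged product at 1 − q.

A pentacovalent species fits the extra peak about equally well, so the peak cannot choose between the models. The mixture, however, predicts leaving-group density weaker than that of the α-phosphate. If the maps show that imbalance, report the mixture with its two occupancies.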